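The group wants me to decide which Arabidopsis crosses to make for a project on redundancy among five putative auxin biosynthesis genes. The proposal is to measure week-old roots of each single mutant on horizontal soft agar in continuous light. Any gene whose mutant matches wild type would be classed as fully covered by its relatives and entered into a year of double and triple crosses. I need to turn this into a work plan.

A root can be short of auxin and still reach about normal length on a flat plate in the light. That is true of wei8-1, which this proposal could wrongly class as fully covered. Yet on vertical plates with a dark-to-light shift, the same single mutant has severe gravitropism defects and meristem degeneration. If any of our five behaves likewise, I would be planning crosses on a false premise.

So I will first sow all five beside wild type and wei8 on Murashige and Skoog medium with 1% sucrose and 1% agar. Following three days of cold and two hours of light, they will grow upright at 22 °C, with three days of darkness and then four of constant light. I will record depth reached divided by root length, plus the share of propidium iodide-stained meristems that have degenerated.

Abnormal lines will get auxin measurements or a rescue test. Normal ones will remain candidates for redundancy, although they could conceal slighter deficits. I will choose the crosses only after a run in which wei8 stands clearly apart from wild type.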